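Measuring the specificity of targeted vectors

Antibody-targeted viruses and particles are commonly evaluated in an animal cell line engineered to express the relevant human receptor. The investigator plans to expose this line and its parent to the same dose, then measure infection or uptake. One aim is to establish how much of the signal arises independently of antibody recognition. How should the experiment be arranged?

Test both lines untreated, with blocker (ideally the free targeting antibody), and with equally concentrated isotype antibody. Parental cells alone are not necessarily receptor-negative: EGFR-targeted herpes simplex virus replicates weakly in hamster J cells, probably through hamster EGFR, and cetuximab lowers that yield to background. Other combinations need their own check.

If both antibodies suppress the parental signal, suspect a nonspecific antibody effect. If only the blocker does, report the lost signal as specific. When free targeting antibody inhibits the engineered line but leaves the parent unchanged, keep the parental signal as background.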